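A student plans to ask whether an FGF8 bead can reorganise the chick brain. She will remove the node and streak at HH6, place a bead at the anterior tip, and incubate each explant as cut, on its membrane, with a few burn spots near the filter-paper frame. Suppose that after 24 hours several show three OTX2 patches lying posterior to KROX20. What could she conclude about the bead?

Model answer: The experiment infers a change of fate from an endpoint map, in tissue that has been cut apart and given space. Wherever growing pieces can shift relative to one another, an unusual map has two explanations: cells acquired new identities, or they kept their identities and changed address. A final stain cannot distinguish these.

Her excision divides the neural plate, and the distant spots do little to restrain spreading. Under those conditions the halves fold on their own, advance, collide and are driven back into the gap. This often splits OTX2 into two to four patches behind KROX20, with no bead present. She would risk reporting new forebrain or midbrain territories that were really the original ones, displaced. She can conclude nothing yet about reorganisation by FGF8.

She should repeat the experiment in explants whose midline can heal, since these retain their orientation. After clearing yolk and saline, she should bring the cut sides into contact with an eyelash knife and surround the explant completely with closely placed burns, using a soldering iron at about 250°C. Both measures are needed, at a distance piloted to hold the slot shut without scorching. She should record the axis and compare FGF8 beads with buffer beads. If reversals persist with FGF8 alone, time-lapse imaging should show whether the tissue stayed in place.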